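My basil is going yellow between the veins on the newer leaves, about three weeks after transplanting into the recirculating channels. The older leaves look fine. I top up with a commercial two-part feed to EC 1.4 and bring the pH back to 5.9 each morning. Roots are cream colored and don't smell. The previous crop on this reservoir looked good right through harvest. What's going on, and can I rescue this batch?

This is most likely iron deficiency, and the batch should recover. Reused solution can run short of iron while EC looks fine.

1. Replace the reservoir with fresh feed, saving a sample and checking that both parts are dosing. Aim for about 2 mg/L iron.
2. Measure pH before the morning correction. If it exceeds 6.5, iron may be becoming unavailable, so adjust twice daily and add 1 mg/L iron as Fe-DTPA. Any UV sterilizer will also degrade chelates.
3. Look for greener new growth within a week, though the worst leaves may stay pale.

If nothing improves, have the saved solution and young leaves analyzed, since manganese deficiency looks similar. Changing the solution every two to three weeks should help prevent a repeat.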